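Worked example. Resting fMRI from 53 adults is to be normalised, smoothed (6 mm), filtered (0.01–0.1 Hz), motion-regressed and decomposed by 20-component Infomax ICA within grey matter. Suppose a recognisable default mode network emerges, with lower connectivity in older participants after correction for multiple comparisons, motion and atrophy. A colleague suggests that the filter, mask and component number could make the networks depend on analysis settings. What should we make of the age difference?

The setting a specialist would look at first is the number of components, because it determines how finely the networks are divided. With 20, the default mode network usually appears whole or as anterior and posterior parts, whereas with 70 or more it breaks into smaller pieces. Could that choice have produced the age difference? It would have to divide the network differently in older and younger people, or yield a component that was largely artefact. Here everyone goes through the same analysis, and the network is recognisable. The 0.01–0.1 Hz band retains the slow fluctuations that define resting networks, and the mask retains the tissue that generates them. The most plausible ways for these steps to interact with age, through head movement and grey matter loss, have been adjusted for.

Other reasonable settings would shift the boundaries and effect size somewhat, but are unlikely to remove or reverse the difference. We can report the settings and conclude that, in this sample, older adults have lower default mode connectivity after accounting for motion and atrophy.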